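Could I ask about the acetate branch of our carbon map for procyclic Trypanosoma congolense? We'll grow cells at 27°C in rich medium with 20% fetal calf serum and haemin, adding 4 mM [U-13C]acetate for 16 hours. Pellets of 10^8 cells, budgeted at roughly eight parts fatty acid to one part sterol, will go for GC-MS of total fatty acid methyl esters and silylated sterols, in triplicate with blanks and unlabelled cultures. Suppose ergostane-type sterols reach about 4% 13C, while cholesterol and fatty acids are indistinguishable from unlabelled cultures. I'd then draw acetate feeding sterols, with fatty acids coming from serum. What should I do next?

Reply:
Your sterol arrow looks reasonable. Serum supplies cholesterol but essentially no ergostane sterols, so label in the latter points to synthesis by the parasite. Natural carbon-13 and the silyl group's isotopes could mimic modest enrichment, but the unlabelled cultures account for those. Unlabelled cholesterol also argues against a general analytical offset. Sixteen hours is evidently long enough for acetate to enter and be activated.

The fatty acid result is harder to interpret, because the two measurements are diluted so differently. If 4% includes natural abundance, the sterols have gained about three percentage points. The same amount of labelled carbon spread through a fatty acid pool eight times larger would add less than 0.4 points, and less again if much of your sterol budget is cholesterol. You have separated homemade sterols from imported ones, whereas homemade and imported stearate share one peak. Fatty acids could therefore receive as much acetate as sterols do and still look unlabelled in an averaged enrichment from triplicates.

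Nor would a true absence of label establish a serum origin. Rich medium provides glucose and threonine, which can generate unlabelled acetyl-CoA, while leucine can feed trypanosomatid sterols. Synthesis or elongation from other carbon could go unseen. Serum probably does supply much of the fatty acid, but this experiment doesn't measure that. Switching to delipidated serum would risk inducing the very pathway you want to assess under ordinary conditions.

I would next reanalyse the same extracts by selected ion monitoring, comparing the M+2 and M+4 molecular ions of individual fatty acids, especially stearate, with your unlabelled controls. Intact acetate units should stand out better there than in average enrichment. Include a small labelled standard spike to establish the detection limit, then convert that limit and the sterol excess into amounts of labelled carbon per pellet. Until then, draw acetate into sterols and leave the fatty acid source unresolved. I am fairly sure the present result cannot exclude a comparable acetate branch, though hidden incorporation remains only a possibility.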